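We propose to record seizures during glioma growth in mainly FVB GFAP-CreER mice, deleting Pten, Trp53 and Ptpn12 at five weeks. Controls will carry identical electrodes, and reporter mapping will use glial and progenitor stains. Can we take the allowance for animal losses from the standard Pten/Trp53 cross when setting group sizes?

Review. Electrode injury could provoke seizures, but the implanted controls cover that. My concern is a selector being trusted in a new genetic state, where populations that it has always included unnoticed can begin to matter. In rat cell reprogramming, likewise, the myelin-lineage marker O4 also picks out incompletely converted cells, inflating success. Your equivalent is any nonglial cell reached by Cre. Disease arising there would leave you short of recordings.

One GFAP-CreER line does recombine in a small share of skin endothelium. The double deletion conceals this, producing no skin vascular lesions, whereas your triple produces angiosarcoma in nearly all animals. Please don't borrow that allowance. First add CD31 to your mapping, with induced and uninduced reporters, and deliberately search vessels in head, extremity and perianal skin. If they contain labeled endothelium, schedule skin inspections and allow for euthanasia before gliomas develop.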